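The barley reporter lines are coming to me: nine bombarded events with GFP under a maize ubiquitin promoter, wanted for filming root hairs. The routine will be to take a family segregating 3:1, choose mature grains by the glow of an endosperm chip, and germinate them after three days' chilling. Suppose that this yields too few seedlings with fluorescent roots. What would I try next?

Before changing the growth conditions, I should notice that the chip and the root are different tissues. Finding a gene switched on in one place is good evidence of inheritance, but weaker evidence that it's on anywhere else. Bright chips could be admitting silent seedlings, and I could waste weeks adjusting the microscope.

This happens in bombarded emmer with the constitutive rice actin promoter. Endosperm overestimates expressing seedlings by around a tenth, a few events have no expressing embryos, and even 3:1 families can disagree. Silencing and triploid dosage are only candidate explanations. With another species, another promoter and mature grain, I have a suspicion and no rate to borrow.

To settle it, I'd halve grains from all nine events, dark ones too, germinate the embryo halves, and log each root against its own endosperm. Then I'd run PCR on the dark seedlings. If the suspicion is right, those from bright endosperms should carry the transgene. I'd move to the events with the best agreement, keep several, select on the roots themselves, and look again next generation.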